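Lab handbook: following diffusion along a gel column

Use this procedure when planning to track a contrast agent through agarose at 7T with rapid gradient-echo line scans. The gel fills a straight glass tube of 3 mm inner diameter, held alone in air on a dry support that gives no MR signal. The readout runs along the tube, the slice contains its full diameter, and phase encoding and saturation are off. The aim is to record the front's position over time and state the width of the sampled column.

1. Record the sampled width as the tube's 3 mm bore. In human line scanning at 7T, where two vendor saturation slabs carve a line out of continuous tissue, the line is wider than the planned gap. Here the glass sets the boundary, and nothing outside it supplies signal.

2. Align the readout with the tube on the localiser. This makes each readout position correspond to one cross-section of gel.

3. Shim and set transmit voltage as for any sample, so that the column gives a strong, even signal.

4. Acquire the time series with phase encoding off. The acquisition sums all signal across the slice, which here is exactly the gel cross-section you want.

5. Convert sample number to distance, using the readout field of view divided by the number of reconstructed points. This puts every profile on the same millimetre scale.

6. Locate the front with the same intensity criterion in every profile, so that time points are comparable. Report its position against time for a column 3 mm in diameter.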